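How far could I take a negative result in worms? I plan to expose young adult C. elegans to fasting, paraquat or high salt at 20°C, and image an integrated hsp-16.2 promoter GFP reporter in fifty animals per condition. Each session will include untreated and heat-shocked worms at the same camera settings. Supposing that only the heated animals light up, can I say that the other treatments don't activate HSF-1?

Best answer: Transgene silencing is what most people would suspect, but bright heated animals from the same line would dispose of that.

What remains is that a detector proven for one kind of event is being used to exclude several other kinds. A transcription factor can be active without inducing all of its targets, and which ones it induces probably depends on the pathway that roused it. Watching one target may give you only part of its activity.

Your heated worms would establish that this promoter reports heat. If fasting directed HSF-1 mainly toward other genes, the animals would still be dark, and you would publish a false negative.

I suspect this because of budding yeast, where reporters that all respond strongly to heat can miss different stresses. Synthetic heat shock element (HSE) lacZ can catch peroxide and little of glucose starvation, while tagged Hsp26 and Btn2 can catch starvation and little of peroxide. Not every lab gets that pattern, and it doesn't predict what your promoter will miss.

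As planned, you could say only that this reporter detected no activation. To check further, use both a synthetic HSE reporter and one or two tagged native HSF-1 targets. Give each line every treatment across doses and times, with identically handled mocks, and record which pairings give reproducible induction. Don't require the lines to agree, as that could discard real responses on both sides. Pursue any that responds by mutating its HSEs, which should weaken the induction if it comes through HSF-1.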